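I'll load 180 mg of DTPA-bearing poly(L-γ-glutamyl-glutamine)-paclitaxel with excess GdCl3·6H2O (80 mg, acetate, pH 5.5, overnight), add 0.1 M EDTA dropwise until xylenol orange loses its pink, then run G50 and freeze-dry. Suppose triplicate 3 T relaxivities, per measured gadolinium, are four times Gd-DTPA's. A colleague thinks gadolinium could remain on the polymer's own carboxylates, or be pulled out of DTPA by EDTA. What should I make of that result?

The 80 mg of salt supplies about 0.22 mmol of gadolinium, against perhaps 0.03 mmol of DTPA and roughly 0.6 mmol of polymer carboxylate. Excess metal will therefore bind the polymer initially. However, those sites exchange quickly and bind many orders of magnitude more weakly than EDTA, so roughly 2 ml of titrant should clear them. The pink persists while appreciable labile metal remains. To double the relaxivity, even unusually effective stray ions would need to make up around a fifth of the retained gadolinium, which is unlikely after a stable endpoint.

Stripping is less plausible still. Gd-DTPA has a log stability constant near 22, against 17 for EDTA, and keeps roughly a hundredfold advantage at pH 5.5. It also dissociates slowly, and titration leaves little free EDTA. G50 removes the Gd-EDTA, and any small loss from DTPA would lower loading without inflating relaxivity per measured gadolinium.

The fourfold increase is best read as real, reflecting slower tumbling of Gd-DTPA attached to an assembled polymer. Unchanged gadolinium content and relaxivity after a brief further EDTA wash and desalting would answer the colleague directly.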